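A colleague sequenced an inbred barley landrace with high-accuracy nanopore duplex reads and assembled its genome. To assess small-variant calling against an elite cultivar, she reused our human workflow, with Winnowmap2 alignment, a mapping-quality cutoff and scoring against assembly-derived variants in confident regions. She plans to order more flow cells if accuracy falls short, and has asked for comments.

The aligner choice needs revisiting before she buys anything. Winnowmap2 and minimap2 perform alike in humans, but minimap2 is likely to give better F1 in plants distant from their reference. Support for that ranking is narrow, and truth sets made with minimap2 may bias it, so she should score both on her duplex reads.

Her safeguards also leave a gap. DNA found only in the landrace yields reads that can align confidently to similar repeats inside scored regions, whichever instrument produced them. The resulting clusters of false SNVs can hurt more than polyploidy would, and additional flow cells would reinforce them.

She should simulate roughly 10-fold and 30-fold coverage from the landrace assembly, recording each read's source. She should then compare calls from the full sets with calls from reads drawn more than half from regions aligning one-to-one with the cultivar. If precision rebounds and stops falling with depth, mismapping is implicated, although the filter may lose true variants. A closer reference would then deserve its own benchmark.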